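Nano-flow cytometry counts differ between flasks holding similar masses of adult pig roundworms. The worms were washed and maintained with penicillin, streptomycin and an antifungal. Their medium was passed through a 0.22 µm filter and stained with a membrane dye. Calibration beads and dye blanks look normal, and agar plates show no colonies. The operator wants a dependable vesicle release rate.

One possible cause is mycoplasma carried in with the worms. It can withstand those drugs, cross the filter and take up membrane dye, while routine plates and endotoxin assays miss it. Run PCR on saved medium. Restart with ciprofloxacin added to the washes (10 µg/mL) and every daily medium change (5 µg/mL). Screen each day's collection by mycoplasma assay and agar, and calculate rates only from collections passing both. The counting bias is unmeasured, so apply no correction factor. Drug effects are also uncertain, so compare treated and untreated flasks.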